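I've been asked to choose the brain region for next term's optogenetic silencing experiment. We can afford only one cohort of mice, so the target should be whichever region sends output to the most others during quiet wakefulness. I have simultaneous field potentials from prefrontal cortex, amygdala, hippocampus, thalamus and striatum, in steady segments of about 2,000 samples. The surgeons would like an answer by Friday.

I should build the network twice before ranking anything, using both partial directed coherence (PDC) and partial mutual information on mixed embedding (PMIME). PDC assumes linearity, and a few nonlinear couplings can scatter false edges across its whole graph, even after surrogate testing. We could end up silencing an imaginary hub.

For PDC, I'll choose the autoregressive order by the Bayesian information criterion and test edges against at least 100 phase-randomised surrogates. For PMIME, I'll cover all plausible delays, adding the lagged signals most informative about each region's future, given those already chosen, until the gain is insignificant. Other regions with selected lags count as drivers.

If PDC comes out much denser with very different edges, its whole ranking is suspect. I'd then favour PMIME, unless coupling looks restricted to a band such as theta, where PMIME can fail. If it seems both nonlinear and band-limited, I'll tell the surgeons the target is unresolved.

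The evidence is limited and labs disagree, so I'll check that this approach recovers known hubs in simulations matching our segment lengths and spectra.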